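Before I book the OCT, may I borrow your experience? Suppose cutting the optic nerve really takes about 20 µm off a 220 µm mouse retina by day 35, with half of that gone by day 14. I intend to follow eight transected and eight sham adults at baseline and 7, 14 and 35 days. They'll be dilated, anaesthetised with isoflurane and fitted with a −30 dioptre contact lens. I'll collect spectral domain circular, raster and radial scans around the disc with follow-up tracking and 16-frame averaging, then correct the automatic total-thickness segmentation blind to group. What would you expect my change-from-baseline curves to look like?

You're looking for about 10 µm at day 14 and 20 µm at day 35, so I'd first ask whether repositioning and segmentation could shift the readings that much. With tracking, averaging and corrected boundaries, I'd estimate roughly 2–3 µm of variation per eye between sessions. Across eight mice, that leaves about 1 µm of uncertainty in each mean change. To mimic or hide your effect, the error would have to be around ten times larger and favour one group. Both groups share the lens and scan protocol, and you're correcting blind, so it should only put a little wobble on the curves.

Day 7 is the least predictable point, since early swelling can offset the first losses, and it may overlap with sham.

I'd expect the shams to stay within a couple of micrometres of zero. The transected curve should be down roughly 0–5 µm at day 7, 10 µm at day 14 and 20 µm at day 35, ending near 200 µm, with clear separation from day 14 onwards.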